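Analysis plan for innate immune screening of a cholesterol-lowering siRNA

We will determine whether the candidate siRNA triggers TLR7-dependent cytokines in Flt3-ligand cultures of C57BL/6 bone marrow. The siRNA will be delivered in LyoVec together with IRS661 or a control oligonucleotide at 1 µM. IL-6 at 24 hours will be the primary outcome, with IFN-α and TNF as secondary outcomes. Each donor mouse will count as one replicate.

An unchecked comparison against the usual 15-mer could wrongly label the siRNA a TLR7 agonist, because that control itself induces marked IL-6 and some IFN-α in these cultures.

Our provisional control will be an equimolar, fully phosphorothioated IRS661 scramble, as yet unvalidated in this strain. We will first compare vehicle, 15-mer and scramble with and without siRNA, including LyoVec throughout. TLR7 dependence will be estimated against the scramble only if it neither raises nor lowers any of the three cytokines relative to vehicle. If it fails, we will replace it before proceeding.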